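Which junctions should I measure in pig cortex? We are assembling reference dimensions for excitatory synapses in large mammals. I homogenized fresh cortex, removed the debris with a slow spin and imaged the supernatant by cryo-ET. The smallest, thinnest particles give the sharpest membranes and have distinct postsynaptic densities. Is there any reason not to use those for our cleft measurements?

Yes, because choosing thin particles favors synaptosomes, which carry just an open scrap of the receiving cell's membrane. That scrap can stay attached and keep its density while lying roughly 30% too far away. In rat terms, think of 40 nm where an intact contact has 31 nm. Terminals whose partner is a sealed compartment tend to remain around 32 nm.

Your supernatant should hold both kinds, so image the bulkier particles too. Scroll through each volume and score the postsynaptic side as sealed, open or unclear before taking any distances. Give each category its own mean, then calculate open minus sealed for each homogenate. The sealed particles provide a control from the same animal in the same buffer.

The effect rests on little evidence and may depend on species and protocol, so look for a consistent difference in your own material. For the reference table, use intact pig synapses, or sealed particles shown to agree with them. Your thin particles are still good material for studying receptor organization.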